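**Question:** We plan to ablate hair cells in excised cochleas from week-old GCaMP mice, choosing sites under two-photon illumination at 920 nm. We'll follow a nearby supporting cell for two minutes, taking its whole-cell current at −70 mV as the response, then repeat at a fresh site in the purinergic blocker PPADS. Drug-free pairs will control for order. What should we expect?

**Best answer:** Injuring tissue under a fluorescence microscope made me pause, because any change in a specimen's own light can be credited to its indicator. Damaged cochlear epithelium can brighten without GCaMP, probably as supporting cells shrink. That brightening lasts about a minute and is reduced by PPADS, so anyone inferring calcium from the images needs identically ablated indicator-negative tissue for comparison.

For that error to arise, though, light has to be the quantity measured. Your images only position the lesion, and your result comes from a patch amplifier, to which tissue brightness contributes nothing.

Expect a transient inward current as ATP from damaged cells activates purinergic receptors, and a smaller one in PPADS. Compare the reduction with that in your drug-free pairs, and interpret it in the ordinary way.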